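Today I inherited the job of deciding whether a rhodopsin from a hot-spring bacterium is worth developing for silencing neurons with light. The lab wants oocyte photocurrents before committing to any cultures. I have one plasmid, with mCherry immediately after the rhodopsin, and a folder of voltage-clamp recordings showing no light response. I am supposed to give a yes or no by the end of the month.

I can't say no yet, because mCherry in that position could be disabling a good pump. Even a little epitope might. I'll make an untagged copy, though weak surface delivery could hide its current too. So I also need a version led by residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, with the Kir2.1 Golgi trafficking signal after the rhodopsin and before the fluorophore. That fix is known from essentially one protein, so I'll check it by running both beside the old plasmid's construct and a proven pump in one batch.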